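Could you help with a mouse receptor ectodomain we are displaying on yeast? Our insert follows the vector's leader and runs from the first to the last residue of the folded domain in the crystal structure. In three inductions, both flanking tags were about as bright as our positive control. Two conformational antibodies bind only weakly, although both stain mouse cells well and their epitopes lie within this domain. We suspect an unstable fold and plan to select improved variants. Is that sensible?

Yes, go ahead with this construct. Boundaries become a concern when an insert carries a native signal peptide or a hydrophobic membrane-proximal stretch outside the fold. Those segments can dim both tags and nearly abolish conformational binding, and they call for comparing trimmed versions first. Your insert contains only the folded domain, so there is no such segment to remove, and your bright tags agree with that. Cutting further would risk damaging the domain.

Good full-length display with weak conformational binding reasonably suggests poor folding. First confirm that the residual binding reports folding by heating cells for ten minutes at temperatures from about 45 to 75 °C, cooling them, and checking that staining falls.

Then mutagenize the existing insert at about three nucleotide changes per gene. Stain the library with one conformational antibody and for the C-terminal tag, and sort cells with high binding relative to display. Expect binding to improve more than the tags do. Validate hits with the antibody you held back, a heat denaturation curve, and size-exclusion chromatography of the soluble protein.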